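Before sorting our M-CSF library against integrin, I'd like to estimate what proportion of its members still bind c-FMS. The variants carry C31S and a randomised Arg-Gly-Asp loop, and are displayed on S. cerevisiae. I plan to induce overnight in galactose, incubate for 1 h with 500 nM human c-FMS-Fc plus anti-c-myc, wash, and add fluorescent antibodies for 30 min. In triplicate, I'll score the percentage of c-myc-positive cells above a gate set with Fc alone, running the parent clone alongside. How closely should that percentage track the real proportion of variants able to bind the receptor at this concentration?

Let's follow one M-CSF molecule. Overnight, it passes through the yeast secretory pathway, where it can fold and form its internal disulfides, and ends up tethered to the wall. It carries yeast sugars, and C31S removes the disulfide between subunits. Could that distort binding enough to mislead us? The receptor-binding surface lies on the helical bundle of each subunit and does not need mammalian glycosylation. Losing the covalent dimer can weaken binding, but that is a property of the variants we want to study. A serious problem from tethering or sugars would also affect our C31S parent, so a clearly positive parent largely settles this.

Next, our molecule spends an hour in 500 nM receptor, which should be ample time to bind. Then we wash, and it waits 30 minutes without free receptor. A weak, single-site complex could fall apart in that time and give us a false negative. However, c-FMS-Fc has two binding arms, and each cell carries tens of thousands of copies of one variant, so an arm that lets go can readily rebind. The secondary antibody can add further crosslinking. If we keep these steps cold and read promptly, losses should mostly involve marginal binders, and many variants would have to be marginal to shift the total much.

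Finally, the cell reaches the cytometer. If it displays nothing, the c-myc gate excludes it, while Fc alone sets the nonspecific background. A dim cell might carry a binder yet fall below our receptor gate, but the parent shows us roughly how often that happens.

We should therefore expect the percentage to track the real proportion well, perhaps running slightly low because of weak binders and dim cells. We can report it as the fraction of displayed variants binding bivalent c-FMS-Fc at 500 nM, with the parent's percentage alongside as the practical ceiling.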